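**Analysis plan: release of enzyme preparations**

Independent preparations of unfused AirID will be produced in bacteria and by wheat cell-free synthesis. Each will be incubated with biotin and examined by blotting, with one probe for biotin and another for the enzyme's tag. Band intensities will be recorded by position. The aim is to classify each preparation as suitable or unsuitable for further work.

The customary score for a proximity ligase is the biotin signal on the enzyme itself, but that would reject sound preparations here. Active unfused AirID from either source yields no detectable self-band. The mechanism is undetermined, and this analysis will not address it.

The primary outcome will therefore be biotin gained by an initially unbiotinylated AviTag substrate that resolves from AirID. Initial reactions will contain purified enzyme (2 µM), substrate (1 µM), biotin (25 µM), ATP (1 µM) and magnesium chloride (5.5 mM), and will run for 30 minutes at 37 °C. As these are radiolabel conditions, faint or negative assays will be repeated with additional ATP.

Any labelling in the no-enzyme control will be resolved before scoring. Persistent negatives will prompt checks of expression, reagents and detection.

A positive result will be reported as catalysis only. Proximity labelling will be assessed separately with a bait fusion and an established partner, against unfused-enzyme and non-interactor controls. All preparations that label the substrate will be retained, whatever the signal at the enzyme's position.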